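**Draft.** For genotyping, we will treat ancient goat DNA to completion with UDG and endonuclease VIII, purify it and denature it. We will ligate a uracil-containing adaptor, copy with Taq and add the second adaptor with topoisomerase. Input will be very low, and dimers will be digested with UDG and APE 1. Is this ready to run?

**Comments.** The last digestion acts on inserts and dimers together, an arrangement that can silently remove part of the sample's information. It requires susceptible material to be present, however. In untreated ancient DNA, that material is uracil from deaminated cytosine, and the 3′ C-to-T signal can disappear while yield stays normal.

Your opening treatment deliberately removes the uracils that UDG can excise, before any adaptor is attached. The later digestion can therefore take only inserts with a leftover terminal uracil, a damage signal that genotyping does not need, and its strong dimer suppression suits your input. Go ahead as drafted.

1. Purify after the second ligation and assemble the 50 µL PCR mix.
2. Add 1 µL each of UDG and APE 1, and incubate for 15 minutes at 37°C.
3. Fill in for five minutes at 72°C, then amplify.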